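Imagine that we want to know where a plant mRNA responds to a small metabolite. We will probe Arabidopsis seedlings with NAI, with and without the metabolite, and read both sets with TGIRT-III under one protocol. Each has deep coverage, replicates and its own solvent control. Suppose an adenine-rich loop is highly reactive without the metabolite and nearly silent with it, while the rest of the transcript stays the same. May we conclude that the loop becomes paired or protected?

You may remember a reason to pause over quiet adenines. In seedling mRNA examined with this reagent and this enzyme, adenine shows a smaller increase in mutations than any other base, although we normally expect it to be among the loudest. The evidence is modest, and we don't know the explanation. So if all you showed me were one profile with a silent adenine-rich patch, I would ask for treated and control rates plotted by base. If adenine trailed, I would ask whether adenines known to be unpaired could respond.

Now look at what we have. Without the metabolite, this loop is highly reactive. NAI can evidently modify these very adenines, and the enzyme can evidently report them. The sequence and protocol are the same in both samples, and the rest of the transcript holds steady, so probing has not simply failed in one of them. Whatever causes adenine's generally weak response, it doesn't account for this local loss.

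We therefore do the ordinary analysis. First, keep positions that are well covered in all the samples, for which 1,000 reads is a workable threshold. Second, subtract each solvent control from its treated sample. Third, normalize the two profiles in the same standard way. Fourth, at each position with positive values in both, take log2 of the reactivity with metabolite divided by the reactivity without it. Inspect positions that fall to background directly, since their ratios are unreliable. Fifth, smooth the ratios over 10 nucleotides and confirm that the dip over the loop appears across replicates.

As always in SHAPE, that dip won't tell you whether the loop has formed base pairs or been covered by the metabolite or a protein. But you have no reason to rescale or discard its adenines. Keep them in, and report that the loop becomes paired or protected.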